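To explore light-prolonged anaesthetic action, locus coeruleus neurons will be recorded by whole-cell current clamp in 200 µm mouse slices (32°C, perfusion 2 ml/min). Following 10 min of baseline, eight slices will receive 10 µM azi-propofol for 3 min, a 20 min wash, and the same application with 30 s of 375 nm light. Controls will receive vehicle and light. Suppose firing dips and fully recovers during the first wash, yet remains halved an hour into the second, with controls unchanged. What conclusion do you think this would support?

The main question is whether something other than the combination of drug and light could keep firing low. These recordings last over 90 minutes, long enough for whole-cell dialysis to slow spontaneous firing, and 375 nm illumination could itself affect cells. However, the vehicle controls share the illumination and, followed for the same time, the dialysis. Their firing is unchanged, so neither accounts for a halving.

A lipophilic drug might also simply be slow to leave the slice. The first application addresses this within each cell, since the same dose reverses fully within 20 minutes in the dark. Any residue might slightly enlarge the second response, but it is very unlikely to sustain inhibition through a wash three times as long, amounting to about 120 ml of fresh solution.

The chemistry offers a ready explanation. Near-ultraviolet light converts the diazirine into a short-lived carbene that bonds to nearby molecules, so drug occupying a binding site can become fixed there. GABA-A receptors are plausible targets, although firing rate alone does not identify the protein modified or directly demonstrate the bond.

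The result would support the conclusion that light converts azi-propofol's reversible inhibition of locus coeruleus neurons into a wash-resistant inhibition lasting at least an hour, consistent with covalent attachment at its sites of action.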